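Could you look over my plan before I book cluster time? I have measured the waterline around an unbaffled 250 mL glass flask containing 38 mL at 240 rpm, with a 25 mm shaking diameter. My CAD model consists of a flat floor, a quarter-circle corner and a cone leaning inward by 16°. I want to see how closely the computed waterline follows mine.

Change the corner first. Extend its arc from 90° to 106°, and start the cone tangentially at height r(1 + sin 16°), where r is the corner radius. Your present drawing has a crease that looks negligible by volume but can lower the crest and trailing waterline by up to around 15 mm, leaving an artificial shoulder. Removing it cures most of that error, while tuning contact angle or surface tension, or resolving the water film, gains little. The penalty at your exact settings is uncertain, and running the old drawing alongside would reveal it.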